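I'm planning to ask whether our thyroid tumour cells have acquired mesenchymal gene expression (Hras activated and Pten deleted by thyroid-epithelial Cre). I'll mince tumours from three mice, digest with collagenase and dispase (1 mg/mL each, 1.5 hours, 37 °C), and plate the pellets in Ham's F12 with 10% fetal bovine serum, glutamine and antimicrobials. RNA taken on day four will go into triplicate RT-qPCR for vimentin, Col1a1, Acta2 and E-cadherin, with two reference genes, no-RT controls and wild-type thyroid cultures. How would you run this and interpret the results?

Let's follow what lands in the dish. We pellet a whole digest, so we plate fibroblasts and other stroma alongside tumour cells. Fibroblasts attach readily and thrive in 10% serum, and nothing here removes them by day four.

How many would matter? Their Col1a1 expression can be roughly a hundredfold or more above epithelial levels, so a few percent could produce a severalfold rise. They also supply vimentin and Acta2, and in larger numbers dilute E-cadherin. Our wild-type cultures won't cancel this, because tumours bring different amounts of stroma, often already activated. Reference genes cannot correct for cell composition either.

So we will probably see a mesenchymal signature, but we cannot assign it to the tumour cells. We should sort on a Cre-dependent reporter if available, treating Cre-positive control thyroids identically and taking RNA both fresh and on day four. EpCAM sorting alone could discard the very cells we want. Without a reporter, we can quantify the recombined Pten allele to estimate purity, then co-stain mesenchymal markers with Pax8 or keratin and PTEN. We would conclude that expression was acquired only when those markers appear in cells of demonstrated tumour origin.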